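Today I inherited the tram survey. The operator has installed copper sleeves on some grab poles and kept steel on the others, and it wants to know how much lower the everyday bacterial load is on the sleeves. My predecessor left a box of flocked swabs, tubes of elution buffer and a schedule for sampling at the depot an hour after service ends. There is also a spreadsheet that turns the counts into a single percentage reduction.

That spreadsheet assumes a swab recovers the same share from either pole, and I doubt it does. Copper seems to leave bacteria alive but too fragile for swabbing and elution. Given a direct landing on nutrient gel, they can produce a hundred to a thousand times more colonies, an advantage that almost vanishes on steel. Swabs alone could make the sleeves look much cleaner than films would.

I will take flexible contact films too. Every pole gets a film and a swab on neighbouring patches of the same size, during the same visit, with matching culture conditions. I must plate every drop of eluate and log zeros as nondetects.

The sheet needs two reductions, each calculated as mean log10(steel) − mean log10(copper) for one method. The swab reduction minus the film reduction gives me the extra gap caused by copper, or a minimum for it if the copper swabs are blank.

Passengers leave spores and tolerant organisms, so the laboratory-sized gap may shrink here. My pairs will show whether it does. Neither figure establishes what reaches a hand.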